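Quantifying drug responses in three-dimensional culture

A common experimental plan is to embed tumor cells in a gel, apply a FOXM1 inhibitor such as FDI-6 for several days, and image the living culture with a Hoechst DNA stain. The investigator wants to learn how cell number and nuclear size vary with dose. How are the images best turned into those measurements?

Nuclear counting assumes one stained object per cell, and treatment can break that assumption. Three days of 135 µM FDI-6 leaves around half of gel-embedded 786-O renal carcinoma cells without a nucleus detectable by live Hoechst. How far this extends to other tissues, doses or inhibitors is an open question. Wherever it does, affected cells vanish from both measurements.

Begin with the highest dose and last time point. Apply the live-body dye calcein-AM at 2 µM and the dead-cell dye ethidium homodimer-1 at 4 µM. After 22 minutes, add Hoechst 33342 at 5 µg/mL for 8 more. View all channels over transmitted light, focusing through roughly 100 treated and 100 vehicle cells at comparable depths.

Missing signal confined to treated cells calls for counting bodies. Try calcein outlines first, adding bodies that only ethidium or transmitted light reveals, and judge this unvalidated approach against blinded manual counts. Keep elongated cells, record inseparable clusters as colonies, and group DNA fragments by body. Accompany nuclear size with the shares of cells whose nuclei are undetectable or fragmented.

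When almost every cell contains a single nucleus under every treatment, proceed with ordinary nuclear counting.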